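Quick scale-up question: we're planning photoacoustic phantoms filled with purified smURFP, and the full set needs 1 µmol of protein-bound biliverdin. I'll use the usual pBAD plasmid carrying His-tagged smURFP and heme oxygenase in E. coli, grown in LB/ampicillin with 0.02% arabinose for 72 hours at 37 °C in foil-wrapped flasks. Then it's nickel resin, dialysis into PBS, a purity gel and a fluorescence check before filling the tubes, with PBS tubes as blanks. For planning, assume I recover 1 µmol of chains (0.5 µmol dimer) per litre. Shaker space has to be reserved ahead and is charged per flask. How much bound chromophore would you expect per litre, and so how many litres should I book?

A litre yielding 1 µmol of chains provides at most 1 µmol of attachment sites. Filling one pocket of the dimer may hinder filling the other, so 0.5 µmol is a more cautious figure for loaded protein. That suggests two litres, but only if the cells supply enough biliverdin.

Where does it come from? E. coli must make heme, which its own respiratory proteins also need, and heme oxygenase must cleave it using oxygen and borrowed reducing power. The product must then reach a folded smURFP before it escapes or is degraded. Arabinose drives production of the two proteins without directly increasing heme synthesis, and the medium has no added precursor. Foil limits light damage and 72 hours allows time for attachment, but neither ensures that pigment keeps pace with chains.

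Would anything downstream expose a shortfall? Covalently attached biliverdin will survive dialysis, so loss there is of little concern. However, empty protein binds nickel equally well and runs at essentially the same position on a gel. Even a small loaded fraction can fluoresce convincingly, and PBS blanks say nothing about occupancy. The preparation could pass every check while the phantoms contain far too little absorber.

I would therefore expect less than 0.5 µmol per litre, possibly much less, and the chain yield cannot fix the number. For illustration, loading 25% of chains would require four litres, while 5% would require twenty. With flasks charged individually, supplying the missing pigment makes more sense than growing more empty protein, and smURFP attaches biliverdin without a separate enzyme.

Plan to incubate the purified protein overnight in the dark with excess biliverdin, then remove free pigment by recapturing and washing on nickel before dialysis. Before reserving, take one small culture through this route and estimate bound biliverdin per chain from its far-red absorbance and an independent protein assay. If loading is around 0.4 to 0.5, book three litres. Otherwise, book 1.2 litres divided by the measured fraction, which leaves a 20% margin.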